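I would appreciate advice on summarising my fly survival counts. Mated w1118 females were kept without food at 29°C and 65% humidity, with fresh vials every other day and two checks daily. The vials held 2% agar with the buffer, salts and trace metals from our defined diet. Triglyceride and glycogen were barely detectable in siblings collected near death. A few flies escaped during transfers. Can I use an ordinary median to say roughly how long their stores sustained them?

Counts like yours arise as unfed flies draw down fat and glycogen until either the fuel runs out or something else kills them. On agar made with phosphate-buffered saline, death can come early, so survival understates how long reserves can last. Your vials already contained the minerals and buffer that support longer survival, and your measurements near death support depletion. The usual reading is therefore reasonable, and you need no new experiment.

1. Enter one row per fly, giving her vial and the time from food removal to the check at which she was found dead.
2. Censor escapees at the transfer when they were lost.
3. Draw a Kaplan–Meier curve and read the median where survival first reaches one half or less.
4. Obtain a confidence interval by resampling whole vials, since vial mates share conditions. Mention that deaths are timed only to the interval between checks.
5. Present the triglyceride and glycogen values beside the curve.

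Report the median without adjustment, as the approximate time that stores sustained mated females of this strain on this medium at 29°C.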